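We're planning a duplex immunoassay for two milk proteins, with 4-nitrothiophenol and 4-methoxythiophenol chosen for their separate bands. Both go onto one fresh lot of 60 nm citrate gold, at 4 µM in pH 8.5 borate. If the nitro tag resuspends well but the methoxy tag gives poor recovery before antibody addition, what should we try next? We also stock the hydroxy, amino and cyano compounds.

Most people would question the gold, but a good nitro tag from the same lot would clear it. Think instead about what coating removes. Particles that depend on adsorbed ions for repulsion lose some when another molecule binds, and a more wettable surface needn't compensate. Your thiols displace citrate, so moving to hydroxy or amino for their hydrophilicity wouldn't address the loss. In fact, both precipitate this colloid outright, and you would waste two more batches.

The ranking to follow is the Hammett constant. Methoxy (σp −0.27), hydroxy (−0.37) and amino (−0.66) are all electron donors, whereas withdrawing groups maintain the negative charge. Filter your shelf for strongly positive σp first and spectral separation second. That leaves cyano (0.66), at 2225 cm⁻¹, to partner nitro at 1336 cm⁻¹, and I would use it from the outset. Coat at 4 µM for five minutes, spin, and resuspend in 2 mM borate. Add antibody once you have a red suspension whose absorbance near 539 nm matches a spun, uncoated control.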